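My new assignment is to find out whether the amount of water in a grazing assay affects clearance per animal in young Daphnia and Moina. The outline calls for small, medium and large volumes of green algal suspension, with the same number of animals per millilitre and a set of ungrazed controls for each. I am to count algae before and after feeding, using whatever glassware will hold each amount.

I cannot add volume without enlarging some dimension, and my choice could decide the answer. A few extra centimetres of depth lowers clearance, whereas extra width generally raises it. Ungrazed controls and oxygen readings can agree throughout. This is known for young D. magna and M. micrura on ample green algae, shaken intermittently, in water about 3–6 cm deep and 7–10 cm wide. Outside those conditions I would compare vessels before calling them interchangeable.

So I need every volume at the same two or more ratios of depth to internal diameter. For a cylinder holding V millilitres at ratio r, the diameter in centimetres is the cube root of 4V/(πr), and the depth is r times that.

I will start with six grazed and six ungrazed vessels per combination, run together with matched animals, food, light and mixing. A fixed ratio is not proven to equalise clearance, and absolute depth and width still grow. I will therefore analyse volume, ratio and their interaction, and report the volume trend at each ratio.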